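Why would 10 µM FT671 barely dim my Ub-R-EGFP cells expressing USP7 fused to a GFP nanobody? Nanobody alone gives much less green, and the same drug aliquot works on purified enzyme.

My best bet is that the nanobody binds so tightly that the fusion protects GFP even when USP7 is inhibited. Your enzyme assay clears the aliquot, but nanobody alone underestimates this background, since tightly tethered dead USP7 can give almost as much green as active USP7.

I would consider these causes, in order:

1. Rescue does not require catalysis, perhaps because the bound fusion shields the reporter or its ubiquitin chains. If a catalytically dead C223S fusion is nearly as bright at matched expression, weaken the nanobody. In vhhGFP4, use R35Q (the arginine just before the conserved framework 2 tryptophan), which makes rescue depend on catalysis while still recruiting USP7. E103Q is a fallback, but combining them loses useful recruitment. Then repeat the C223S and FT671 comparisons.

2. There is too much fusion, so a small uninhibited fraction keeps GFP rescued. Titrate its plasmid in threefold steps over a hundredfold range, keeping total DNA constant with empty vector. Choose a level giving roughly a third to half of maximal rescue. For a stable line, sort low expressers or use a weaker or inducible promoter.

3. You are reading GFP that accumulated before treatment. Rescued reporter may clear slowly, so add FT671 at transfection or induction and read after 16 to 24 hours. If only early dosing works, use that schedule.

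4. Too little drug reaches the enzyme in cells. This is less likely at 10 µM, but make fresh dilutions and look for MDM2 loss after a few hours, or p53 and p21 induction in a responsive line such as HCT116. The p53 response is unreliable in 293Ts, where competition with a ubiquitin activity probe is better and can also show engagement of the fusion itself.

One plate should separate the first three. Titrate wild-type and C223S fusions with DMSO, early FT671 and late FT671, including nanobody-only wells. A linked mCherry marker lets you compare matched expression bins by flow. Treat C223S as the floor for complete inhibition.

If low expression still gives catalytic rescue that resists the drug, switch to chemically inducible recruitment so you can inhibit USP7 before it meets the reporter.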